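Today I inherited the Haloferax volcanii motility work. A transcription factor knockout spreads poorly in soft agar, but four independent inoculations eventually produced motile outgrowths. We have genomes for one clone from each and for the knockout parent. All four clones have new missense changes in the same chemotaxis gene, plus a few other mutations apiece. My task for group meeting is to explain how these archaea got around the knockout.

Four hits out of four persuades me that this gene was selected. What was it selected for, though? Reaching the rim first rewards better spreading whether or not the transcription factor is present, and these clones may have had time both to fix their defect and to get faster.

What I lack is wild type picked from a rim. I will start several independent colonies, match the salts, agar, temperature, light and duration, and purify edge cells however normal they look. At least two get sequenced, along with their unselected parent. New changes anywhere in that chemotaxis gene would make it a probable plate adaptation. If both are clean, I will amplify the gene from more isolates, since two controls have a one-in-four chance of missing something present in half of lineages.

Meanwhile, those other mutations deserve attention. I will add any large deletions and ask whether the knockout-specific changes converge on an operon or pathway that could offset the defect.

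I have no evidence yet that Haloferax behaves this way. My slide will say "candidates" until we rebuild the alleles and score early spreading.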